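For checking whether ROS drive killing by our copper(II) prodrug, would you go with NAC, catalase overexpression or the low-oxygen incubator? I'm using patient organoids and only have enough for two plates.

Catalase overexpression is the most interpretable of the three. NAC binds and reduces copper, so rescue could reflect altered drug chemistry or uptake. Low oxygen can change prodrug activation and suppress respiration-dependent copper toxicity, as well as lowering ROS.

Unless transduction already works in these organoids, though, I'd save material by using PEG-catalase. Assuming 96-well plates:

1. Use the first for vehicle and five drug doses around the IC50, in triplicate, with no enzyme, active PEG-catalase or heat-inactivated enzyme. Start at 500 U/mL, preload overnight and maintain it during treatment. Include hydrogen peroxide with and without catalase to show that protection is achievable, and read ATP viability at your usual endpoint.
2. Use the second for an independent repeat, adding 1 µM ferrostatin-1 to test lipid peroxidation and about 10 µM tetrathiomolybdate to test copper dependence, each also given alone.

Leave NAC out of the assay medium and use antioxidant-free B27, since standard organoid recipes can mask the effect. Pilot the conditions in a cell line first.

Rescue by active enzyme alone supports peroxide-driven killing, although that peroxide could be extracellular. No rescue, despite protection against added peroxide, leaves mitochondrial ROS and cuproptosis open, so save any spare material for a DLAT oligomerisation blot.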